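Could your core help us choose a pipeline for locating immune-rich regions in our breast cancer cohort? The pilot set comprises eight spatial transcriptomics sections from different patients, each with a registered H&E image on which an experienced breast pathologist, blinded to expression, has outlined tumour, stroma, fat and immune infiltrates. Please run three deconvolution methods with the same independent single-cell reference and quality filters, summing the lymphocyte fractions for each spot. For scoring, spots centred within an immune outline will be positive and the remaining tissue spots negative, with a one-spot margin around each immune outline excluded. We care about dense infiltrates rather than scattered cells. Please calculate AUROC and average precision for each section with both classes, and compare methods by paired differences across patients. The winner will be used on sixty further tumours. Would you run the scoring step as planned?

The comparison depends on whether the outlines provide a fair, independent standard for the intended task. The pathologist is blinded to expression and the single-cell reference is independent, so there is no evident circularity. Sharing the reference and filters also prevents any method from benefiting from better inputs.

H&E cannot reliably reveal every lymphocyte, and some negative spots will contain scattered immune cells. Those matter little when the target is dense infiltration. There is also experimental evidence that whole infiltrates can be left without an outline, although the frequency is uncertain and could not be guessed from the pathologist's credentials. Does anything in the plan verify the unmarked tissue? The margin covers only the edges of what was drawn, and a section with no immune outline would simply drop out unexamined. Elsewhere, an omitted infiltrate would count against precisely the methods that detected it, so using the same labels for all three does not make the error neutral.

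Scoring should therefore wait for a small blinded review covering all eight sections. Unmarked spots with unusually high lymphocyte estimates should be pooled from all three methods, then shuffled with an equal number of random spots and some annotated positives for a second pathologist to grade as image crops. If the candidates resemble random tissue, they are probably real false positives. If they resemble the annotated infiltrates, the outlines are probably incomplete.

The core should correct only individually reviewed spots and calculate the paired differences before and after correction. A ranking that reverses would be no basis for committing the cohort.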